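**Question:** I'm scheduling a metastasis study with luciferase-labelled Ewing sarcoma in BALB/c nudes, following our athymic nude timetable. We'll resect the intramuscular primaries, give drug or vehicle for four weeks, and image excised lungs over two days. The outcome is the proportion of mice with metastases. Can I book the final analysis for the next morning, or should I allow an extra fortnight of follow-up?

**Best answer:** Both timetables assume that whatever is there will announce itself. When a signal depends on some further property, cases lacking that property get filed as negatives. In BioID, for example, proteins near a labelling enzyme are detected only if they also accept its biotin tag. Poor acceptors, perhaps short of accessible lysines, can be missed even when right beside it.

Your further property is bulk. If deposits stay tiny in both arms, you'll undercount metastasis and could miss a real drug benefit.

Switching from athymic to BALB/c nudes can shrink Ewing lung lesions, probably through slower growth, until none are luminescent, although around 60% of controls still have them. Don't count on another fortnight restoring the signal. The picture differs from lab to lab, so put a pilot of about ten untreated mice first in your calendar, comparing imaging with histology.

Then reserve time to fix every lung, read evenly spaced H&E sections and recut negatives. Set group sizes from histological incidence (about 23 evaluable mice each for 60% versus 20%), and book the analysis for after the slides are read.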